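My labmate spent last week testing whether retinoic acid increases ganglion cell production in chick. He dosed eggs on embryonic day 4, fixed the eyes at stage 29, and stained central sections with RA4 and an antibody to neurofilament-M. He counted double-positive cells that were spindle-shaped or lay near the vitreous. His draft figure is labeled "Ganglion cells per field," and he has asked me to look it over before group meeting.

That axis would credit ganglion cells with precursors of other neurons, and could turn a general change in neurogenesis into a claim about fate. Requiring both stains offers no protection, since both appear transiently in every neuronal class. Spindle shape and closeness to the vitreous also describe migrating amacrine and horizontal precursors. Meanwhile, RA4 misses most ganglion cell bodies by this stage. The contamination is probably substantial, but it has not been quantified, so no correction factor exists.

I recommend staining fresh sections, from a matched central position, with Islet1 at 1:50, Prox1 at 1:5,000 and DAPI. He should tally nuclei containing Islet1 without Prox1 at every depth of the retina, using thin confocal planes. Stage 29 falls on day 6, when cholinergic amacrine cells begin to meet that definition, so he must also exclude cells with choline acetyltransferase or compare against Brn3a. An AP2α co-stain in each group will show whether other amacrine cells are slipping in.

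For group meeting, he can show the present graph relabeled as "Mixed neuronal precursors and young neurons."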